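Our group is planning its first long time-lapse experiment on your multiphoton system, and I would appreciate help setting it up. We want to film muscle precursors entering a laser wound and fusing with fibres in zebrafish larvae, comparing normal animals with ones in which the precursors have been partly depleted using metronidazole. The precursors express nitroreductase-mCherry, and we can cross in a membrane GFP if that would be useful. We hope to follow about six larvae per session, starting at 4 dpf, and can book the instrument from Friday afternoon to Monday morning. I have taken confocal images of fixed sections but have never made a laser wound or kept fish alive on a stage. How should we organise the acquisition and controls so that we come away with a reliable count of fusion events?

Cross in the membrane GFP to distinguish fusion from overlap, and pilot one night first.

1. Give 10 mM metronidazole for 24 hours beforehand, in darkness, then wash out and confirm depletion. Include vehicle and drug-treated nitroreductase-negative siblings, mixing groups across several sessions.
2. Mount in 1% low-melting agarose at 28.5°C, perfusing with about 0.016% tricaine. Imaging beyond 5 dpf usually needs animal approval.
3. On spare larvae, increase wounding power until a few fibres retract, then fix that setting.
4. Try 930 nm for GFP and 1040 to 1100 nm for mCherry, with 2 µm steps every 10 minutes, starting before wounding. Include an unwounded larva to check phototoxicity.
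5. Score blind, per larva, counting fusion when mCherry spreads from an identifiable precursor into a fibre and the intervening membrane disappears. Exclude fibres that redden within hours without a merging cell and then fade. In depleted larvae, these have probably taken up mCherry released by dying cells.

If circulation weakens overnight, use staggered 12-hour windows with fresh larvae.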